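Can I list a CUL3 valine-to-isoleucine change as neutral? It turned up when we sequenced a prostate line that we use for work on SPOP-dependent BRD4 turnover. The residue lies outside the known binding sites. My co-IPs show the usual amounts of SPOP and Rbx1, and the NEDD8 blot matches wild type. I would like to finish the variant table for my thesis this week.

Not yet. A conservative cullin change can leave assembly intact and still impair degradation, apparently by weakening the adaptor's binding to substrate. Precedent is sparse, so test yours directly.

Immunoprecipitate SPOP from cells given vector, wild-type CUL3 or equally expressed variant, and compare BRD4 recovered per SPOP. Add a proteasome inhibitor shortly beforehand, since accumulated BRD4 could disguise weak binding. Then knock down CUL3 and SPOP individually in your line and several wild-type lines. Poor recovery, together with BRD4 rising only in the controls despite verified knockdown, argues against neutrality.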